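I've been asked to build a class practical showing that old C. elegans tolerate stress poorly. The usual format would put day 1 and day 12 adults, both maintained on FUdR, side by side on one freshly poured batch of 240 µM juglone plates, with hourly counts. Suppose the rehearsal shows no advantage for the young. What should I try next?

Juglone going off is the obvious worry, but both ages share fresh plates, so that wouldn't favor either.

What I haven't justified is letting one early moment represent the prime of life. A capacity that builds and then fades passes through similar values on the way up and down. My two ages might straddle the summit, and students would leave believing that age costs nothing.

Juglone resistance can indeed crest around day 3, leaving day 1 worms weaker even than day 12 worms, for reasons still unknown. Not every lab finds an early rise, so I need to look in our stock.

I'll rehearse with days 1, 3, 5, 8 and 12 together, in three biological replicates of twenty. I'll also try paraquat and 37°C heat on plates, expecting early adults to beat old ones in the heat. The class gets a simple day 3 versus day 12 juglone comparison only if our pilot peaks near day 3.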